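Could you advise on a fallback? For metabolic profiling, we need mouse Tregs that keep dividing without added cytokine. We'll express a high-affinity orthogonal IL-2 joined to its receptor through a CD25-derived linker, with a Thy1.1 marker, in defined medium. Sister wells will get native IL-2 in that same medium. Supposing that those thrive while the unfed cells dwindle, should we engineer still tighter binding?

Defined medium is the obvious suspect, but thriving sister wells would clear it.

What concerns me is that each receptor is made with its trigger already attached. Cells commonly dispose of engaged receptors, so a firm grip from the outset probably removes them before they can do much work. Nobody should treat that explanation as established, but your high-affinity IL-2 could be failing for that reason. Reading the dwindling cultures as a call for tighter binding could cost you months of engineering in the wrong direction.

Diagnose the failure first. Stain for phospho-STAT5 about 16 hours after transduction and again around day three. A peak that fades, with Socs2 and Cish induced, suggests feedback. A signal that starts low, with transgene RNA present and those genes quiet, suggests an upstream block, which you can investigate by comparing surface and total fusion protein.

Then extend your series downward. In mouse Tregs, a ligand that performs poorly in solution can sustain signaling as a fusion while the potent one barely registers. No optimal affinity is known, so try several, each with CD25-derived and glycine-serine linkers. Choose your profiling construct by Thy1.1 enrichment between days one and five of withdrawal, backed by Bcl-2 staining and dye dilution.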